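A total fed by several sources overstates whichever one it is named for, most severely when that source is minor.

When maize leaves receive labelled carbon dioxide, the final proportion of labelled malate is taken as the pool engaged in photosynthesis. It comes out too high, probably because other pools gradually become labelled as well.

When gut bacteria ferment digested food, the acid in excess of a water control is taken as their output. Some can arrive with the food, surviving dialysis for unknown reasons, and the control does not cancel it.

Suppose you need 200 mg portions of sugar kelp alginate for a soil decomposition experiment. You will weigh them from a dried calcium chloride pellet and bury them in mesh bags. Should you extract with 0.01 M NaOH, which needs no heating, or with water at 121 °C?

| Total | Target | Also counted |
|---|---|---|
| Labelled malate | Photosynthetic pool | Probably slower pools |
| Excess acid | Bacterial output | Acid from food |
| Pellet mass | Alginate | Other precipitated solids |

You would bury less alginate than intended, and credit it with the decay of other substances.

Limited composition data favour hot water. Its pellet is roughly a quarter mannuronic acid, whereas the mild alkali pellet can hold more fucose than mannuronic acid and overstate alginate perhaps tenfold. Neither can be assumed pure. Choose hot water, hydrolyse a sample beside a known alginate, and measure mannuronic and guluronic acids, purifying further if they fall short of the weight. Analyse an ethanol precipitate of the leftover liquid too, since alginate can end up there.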